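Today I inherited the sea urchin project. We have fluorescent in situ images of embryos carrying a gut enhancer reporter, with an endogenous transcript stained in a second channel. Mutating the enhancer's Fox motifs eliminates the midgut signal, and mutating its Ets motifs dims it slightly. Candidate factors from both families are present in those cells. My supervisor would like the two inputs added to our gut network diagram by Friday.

Two arrows are tempting, but what else would give these pictures? Suppose the Ets motifs recruit a repressor that only works when the Fox motifs are empty. I would still get a blank Fox mutant and a nearly normal Ets mutant. Slight dimming does not exclude that. Nor would a Fox knockdown help, since both explanations predict lost signal.

So I have to see whether destroying the Ets motifs revives the Fox mutant. I will check the mutations for overlapping sites, build the double, and stain all four versions together. I will score the midgut separately, relative to the second channel, across enough embryos to allow for mosaicism.

Then I need two subtractions: Ets mutant minus wild type, and double minus Fox mutant. If only the latter is clearly positive, I draw a bar from the Ets motifs to the enhancer, and a bar from the Fox motifs onto that repression. If the double stays dark, a Fox arrow is reasonable, though I will have tested just one possible repressor.

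Friday's diagram gets two question marks.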